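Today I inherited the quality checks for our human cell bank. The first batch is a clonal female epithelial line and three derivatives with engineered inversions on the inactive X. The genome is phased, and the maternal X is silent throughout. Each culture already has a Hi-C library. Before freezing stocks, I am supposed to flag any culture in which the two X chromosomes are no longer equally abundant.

I should count only interchromosomal pairs. Contacts within a chromosome can exaggerate the inactive X, and inversions may worsen this, so even after dividing by the founder I could reject a good culture.

I'll keep deduplicated interchromosomal pairs with both ends at MAPQ 30 or above, discard X–X pairs, and assign each end by its own variants. Then I'll divide maternal/paternal X counts by pooled maternal/paternal autosomal counts, omitting outlying autosomes. Balanced cultures should sit near 1. The supporting evidence is limited to mouse cells, so I'll cross-check with genomic DNA.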